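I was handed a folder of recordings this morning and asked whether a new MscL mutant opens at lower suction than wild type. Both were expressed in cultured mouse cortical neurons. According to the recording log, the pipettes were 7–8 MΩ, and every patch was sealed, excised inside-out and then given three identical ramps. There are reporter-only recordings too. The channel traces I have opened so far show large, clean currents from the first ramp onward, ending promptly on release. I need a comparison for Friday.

I'll read the threshold from the first sound ramp of each patch, using the same rule for both constructs: the measured pressure at which evoked current first leaves baseline.

Is there any reason to distrust that ramp? There would be if the patches had stayed on the neurons. In that configuration, early suction often produces small bursts at much the same pressure whatever the variant, and the difference shows only once repetition brings out full responses. The likely cause is the cytoskeleton resisting stretch. But the log says these patches were excised before any ramp, which already reduces that support. The waveforms agree, since they are full from the outset. I have no conversion to wait for and no reason to request longer recordings.

That leaves the ordinary job.

First, I'll have the files coded so that I can't see the construct while scoring. I'll exclude sweeps with a failing seal or a current that stays off baseline after release, and keep a count of them.

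Second, I'll mark each onset and take its pressure from the transducer trace, because the delivered suction can lag behind the command. The two later ramps will tell me whether the recording stayed stable.

Third, after decoding, I'll confirm that pipette resistance, holding voltage and ramp rate were comparable between groups. A wider patch experiences more tension at the same suction, so mismatched pipettes could imitate a mutation's effect.

Fourth, I'll check that the reporter-only patches lack comparable currents over the same pressure range.

Finally, I'll plot one threshold per neuron and calculate the difference between constructs with a confidence interval. Patches that never responded will be listed separately. Friday's figure will say that these are thresholds in excised membrane, since an undisturbed neuron may respond differently.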